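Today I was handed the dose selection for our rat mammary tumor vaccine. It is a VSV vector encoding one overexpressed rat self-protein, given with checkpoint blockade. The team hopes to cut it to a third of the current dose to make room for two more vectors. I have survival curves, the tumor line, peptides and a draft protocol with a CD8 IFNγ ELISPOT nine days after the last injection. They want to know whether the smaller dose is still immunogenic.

What would a blank plate on day 9 tell me? That date follows the antiviral peak. In tumor-bearing mice, a response to a VSV-encoded self-antigen can grow for weeks afterward, and a reduced dose can look inactive at day 10 yet prove positive at day 30. I could end up rejecting a dose that simply takes longer to show its effect. The mouse evidence is slim and I cannot assume rats behave alike, so I need to measure both times.

First, I will put the deciding harvest about 30 days after the last injection, with a day 10 cohort for kinetics only.

Second, I will use the survival curves to start treatment early enough for controls to last. Each rat gets its harvest date in advance, and I will report deaths, because losing weak responders would flatter the late mean.

Third, each date needs full-dose and one-third-dose groups, an irrelevant-antigen vector at each dose, all with blockade, and a group on blockade alone. The antibody can raise antitumor responses unaided, and irrelevant vector can depress them.

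Fourth, I will test purified CD8 cells against our tumor line, an unrelated line, the antigen's peptides, a vector peptide and medium. The late plates get the same density as the early ones, plus a lower density in case they are crowded.

Fifth, net spots per million will be (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. The smaller dose counts as immunogenic if it exceeds its own vector control at that harvest and the response is antigen-specific. If it is marginal but rising, I will add a later sample, since two dates cannot locate a peak.

Finally, I will recheck the response in the actual three-vector mixture. Whether that dose controls tumors needs its own experiment.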